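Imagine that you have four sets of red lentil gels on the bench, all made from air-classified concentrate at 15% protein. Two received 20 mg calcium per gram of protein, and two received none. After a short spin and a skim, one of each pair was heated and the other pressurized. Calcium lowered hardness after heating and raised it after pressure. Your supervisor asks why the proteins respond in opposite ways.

Before you propose a molecular answer, fetch a knife. Calcium can give the raw suspension enough structure to hold bubbles against that spin. Heating coarsens them and pressure shrinks them, so your hardness comparison may partly be a comparison of holes.

Photograph a cut face from all four sets. Then measure the storage modulus at 1 rad/s, within the linear range and on a roughened plate. A void is a place for a crack to start, so it generally matters more when you crush a gel than when you barely deform it.

If the heated calcium gel keeps its modulus but shows larger voids, suspect defects. If its modulus drops and its face is smooth, the network may really be weaker. If modulus and hardness both climb in the pressurized gel, that supports reinforcement, though you should check pH and expelled liquid too.

The link between voids and softness rests on visual evidence, and coarse aggregation may contribute. Test it yourself by degassing before gently adding calcium, then seeing whether the holes diminish and hardness returns.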